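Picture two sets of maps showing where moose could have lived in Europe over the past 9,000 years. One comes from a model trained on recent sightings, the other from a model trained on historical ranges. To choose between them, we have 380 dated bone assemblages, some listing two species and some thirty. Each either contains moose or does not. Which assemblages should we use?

Rich assemblages, even those without moose, can cluster where a model predicts suitable habitat. Drop the poor ones to get cleaner absences, and you then lose easy true negatives along with missed presences. Specificity, AUC and the true skill statistic can sink while sensitivity and precision climb. The evidence is limited, so check whether your rich absences are predicted suitable more often than your poor ones. Then hold the thresholds fixed, score everything, and raise minimum richness stepwise to five or ten. What you are asking is whether the same model keeps winning.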